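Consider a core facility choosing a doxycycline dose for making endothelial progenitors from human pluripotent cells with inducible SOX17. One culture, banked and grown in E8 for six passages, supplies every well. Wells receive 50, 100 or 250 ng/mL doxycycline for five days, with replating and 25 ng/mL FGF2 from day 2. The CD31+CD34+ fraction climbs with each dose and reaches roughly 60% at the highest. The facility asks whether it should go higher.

Measured purity is the number of double-positive cells divided by the number counted. Conversion depends on both the cells' starting condition and the induction they receive, so a shortfall can arise at either stage. The first stage is suspect when cells come from mTeSR1, and the remedy to try is several passages in albumin-free E8. Six such passages have already happened here. That leaves the ordinary reading of a rising curve, which is that the dose is still limiting. The facility should extend its titration to 500 and 1,000 ng/mL and choose the lowest dose on the plateau.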